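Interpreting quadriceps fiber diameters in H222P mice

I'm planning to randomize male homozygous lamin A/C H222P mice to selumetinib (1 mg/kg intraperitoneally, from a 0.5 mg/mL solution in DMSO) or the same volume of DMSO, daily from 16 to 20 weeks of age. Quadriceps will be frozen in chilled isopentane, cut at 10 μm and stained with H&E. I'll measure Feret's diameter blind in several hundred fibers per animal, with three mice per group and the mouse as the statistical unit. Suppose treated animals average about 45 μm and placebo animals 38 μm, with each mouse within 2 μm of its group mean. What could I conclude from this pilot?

The difference is 7 μm, or about 18%, and the groups do not overlap, since the lowest treated mouse would be at least 43 μm and the highest placebo mouse at most 40 μm. With three animals per group, the standard deviation can be no more than 2 μm. Even at that limit, a t test gives p of roughly 0.01 and a 95% confidence interval of about 2.5 to 11.5 μm, assuming approximately normal variation between mice. Randomization, blinding and treating the mouse as the unit all support that comparison.

Might four weeks of DMSO have altered the placebo baseline? The dose is 2 mL/kg, or about 50 μL daily for a 25 g mouse, which is not necessarily inert. However, both groups receive the same volume by the same route on the same schedule, so any effect of the solvent or injections is shared. To create this gap, DMSO would have to shrink fibers by about 15% while selumetinib specifically cancelled that injury, and there is little reason to expect that. The vehicle group is the right baseline.

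You could conclude that selumetinib given from 16 to 20 weeks results in larger quadriceps fibers than vehicle in male H222P mice, by about 7 μm. That is consistent with reduced fiber atrophy and is good pilot evidence for a larger study to refine the effect size and test muscle strength.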